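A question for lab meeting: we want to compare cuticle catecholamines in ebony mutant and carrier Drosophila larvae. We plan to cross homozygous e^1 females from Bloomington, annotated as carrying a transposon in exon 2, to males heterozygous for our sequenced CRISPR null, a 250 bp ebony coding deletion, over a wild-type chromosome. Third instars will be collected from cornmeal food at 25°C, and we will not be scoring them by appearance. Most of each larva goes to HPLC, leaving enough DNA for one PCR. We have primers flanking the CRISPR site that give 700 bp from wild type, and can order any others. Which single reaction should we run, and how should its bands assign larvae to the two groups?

Every larva from this cross receives e^1 from its mother. The father supplies either the CRISPR deletion, making a mutant, or the wild-type chromosome, making a carrier, in roughly equal numbers. The reaction therefore only has to identify the paternal allele, and a transposon assay would tell me nothing about the groups.

The existing primers should give 450 bp from the deletion and 700 bp from wild type. What e^1 contributes is less certain. If its insertion lies outside the amplicon, it should give 700 bp. If several kilobases lie between the primers, or a primer site is disrupted, it will probably give nothing. Either way, carriers still have their paternal 700 bp band and mutants their 450 bp band, so the annotation need not be exactly right.

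Could competition hide the diagnostic product? The alleles start at equal copy number, and the shorter generally amplifies better. Even a five percent advantage per cycle becomes about fourfold over thirty cycles. That might weaken the maternal band in mutants, but it favours the band I need. Heteroduplexes may run higher without obscuring it, and a 250 bp difference resolves easily on agarose.

Stray parental DNA in the food should be swamped by the thousands of genome copies in a scrap of larva. A deletion-junction primer offers no advantage, because a failed reaction would then resemble a carrier. Previously mated mothers matter more, since their e^1 homozygous offspring could be mistaken for carriers. An unannotated deletion in e^1 mimicking the 450 bp product is possible but unlikely.

I would run the existing flanking PCR, calling any larva with 450 bp mutant, with or without 700 bp, and any with only 700 bp a carrier. Blank lanes stay unassigned. I would use virgin females and test the primers once on spare e^1 adults to confirm that they give no band near 450 bp. I am very confident in this assignment.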